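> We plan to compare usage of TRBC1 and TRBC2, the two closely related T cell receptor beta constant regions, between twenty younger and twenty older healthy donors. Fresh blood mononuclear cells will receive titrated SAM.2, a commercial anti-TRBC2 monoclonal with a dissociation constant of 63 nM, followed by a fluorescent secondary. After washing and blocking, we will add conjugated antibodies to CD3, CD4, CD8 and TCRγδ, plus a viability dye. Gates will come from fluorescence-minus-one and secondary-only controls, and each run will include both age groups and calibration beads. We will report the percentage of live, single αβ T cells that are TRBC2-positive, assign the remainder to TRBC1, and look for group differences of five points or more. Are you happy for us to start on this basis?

Your subtraction depends on each αβ T cell using one constant region and on every TRBC2 cell staying labelled until it is read. Allelic exclusion makes the first nearly true, and you exclude γδ and dead cells. Capture of the later antibodies by the secondary could confuse the gates, but your blocking step should handle that.

Keeping the label on is less certain. Indirect staining relies on a primary that stays bound after free antibody is removed. With a dissociation constant of 63 nM and an assumed, typical association rate of 100,000 per molar per second, a single binding arm has a half-life of about two minutes. Your primary must survive washes, the secondary incubation, blocking and another stain. Binding through both arms and crosslinking by the secondary could extend its stay considerably, so failure is a risk and not a certainty, and results differ between labs on whether SAM.2 undercounts TRBC2 cells. However, that rescue depends on receptor density, and the secondary cannot help during the washes before it arrives.

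Would your controls reveal the loss? Titration optimizes loading without preventing dissociation. Fluorescence-minus-one and secondary-only tubes define background, and beads check the instrument. None distinguishes a true TRBC1 cell from a TRBC2 cell that has shed its antibody, and you would count both as TRBC1.

Running both ages together would balance errors due to handling, but not errors due to the cells themselves. Older donors generally have more highly differentiated T cells, which can carry less surface receptor. If about 60 percent of cells use TRBC2, missing just one in twelve more of them in one group creates your five-point difference.

So I would not start on this basis. Use directly conjugated SAM.2 in the final staining step, followed by a quick cold wash and immediate fixation. Include a conjugated TRBC1 antibody such as JOVI-1 in that step, so that cells negative for both appear as unclassified. Once a few donors of each age show two clean populations accounting for nearly all αβ cells, I would be happy for you to proceed.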